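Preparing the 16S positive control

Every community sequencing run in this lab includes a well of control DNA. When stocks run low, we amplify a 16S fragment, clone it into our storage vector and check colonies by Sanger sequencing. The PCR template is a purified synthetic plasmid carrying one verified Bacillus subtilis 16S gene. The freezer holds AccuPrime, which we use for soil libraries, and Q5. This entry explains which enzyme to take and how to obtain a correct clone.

1. Take Q5, because base fidelity determines how many clones are correct. Enzymes need comparing for chimera formation when unfinished strands can prime on different, related templates, as in soil DNA. This plasmid supplies one sequence, so switching between copies recreates the same insert.
2. Follow the manufacturer's programme with only enough cycles to give a clear band, because misincorporations accumulate with copying.
3. Clone the product and sequence a few inserts on both strands, because even an accurate enzyme occasionally errs. Keep a clone that matches the reference.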